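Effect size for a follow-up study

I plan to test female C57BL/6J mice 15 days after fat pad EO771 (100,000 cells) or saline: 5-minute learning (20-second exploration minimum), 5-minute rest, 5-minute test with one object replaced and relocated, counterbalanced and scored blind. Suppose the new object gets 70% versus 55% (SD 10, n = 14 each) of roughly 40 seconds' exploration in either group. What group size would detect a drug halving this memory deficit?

I first want to know whether the 15-point gap reflects memory, because mice with day-15 tumours could feel unwell and engage less with the objects. For that to pull preference towards chance, they would need to sample substantially less or explore too briefly to express a choice. Here both groups meet the learning minimum and explore for about 40 seconds at test, so disengagement is an unlikely explanation.

Halving the deficit would move tumour-bearing mice from 55% to 62.5%. That is 7.5 points against an SD of 10, or a standardised effect of 0.75. For 80% power at a two-sided 5% level, I get 2 × (1.96 + 0.84)² / 0.75², which is about 28, or 29 with the t-test correction.

My remaining concern is the precision of the starting gap, whose standard error is about 3.8 points. If the true deficit were 12, I would need roughly 45 per group, although 15 remains the best estimate.

I would plan on 29 analysable mice in each of the tumour-plus-vehicle and tumour-plus-drug groups, enrolling about 32 to allow for exclusions. For 90% power, I would need about 39 analysable mice each. A smaller saline group can confirm that the deficit recurs.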